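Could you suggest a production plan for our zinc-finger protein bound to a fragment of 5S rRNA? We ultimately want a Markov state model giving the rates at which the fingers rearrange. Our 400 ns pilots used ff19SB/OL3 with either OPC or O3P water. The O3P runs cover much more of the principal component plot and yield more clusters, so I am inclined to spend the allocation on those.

Those extra clusters may be damaged protein, which would make your rates describe unraveling. O3P with ff19SB/OL3 can disorganize loops, termini and metal sites on your pilot's timescale. First inspect the component loadings, zinc distances and representative structures. For production, bond the zincs and run fixed-charge replicas with both ff19SB/OL3/OPC and ff14SB/OL3/SPC/E. A sound OPC pilot cannot rule out losing interface or RNA tertiary contacts over microseconds, so follow both continuously. Few complexes have been examined this way, so compare your two sets of states before fitting any rates.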